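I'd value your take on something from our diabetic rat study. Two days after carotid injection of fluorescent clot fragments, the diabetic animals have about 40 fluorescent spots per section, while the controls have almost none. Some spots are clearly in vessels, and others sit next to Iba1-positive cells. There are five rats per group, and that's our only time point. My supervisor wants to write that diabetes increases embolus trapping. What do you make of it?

I wouldn't write that yet. What you see at two days reflects how much lodged and how much has since been cleared, and my bet is slower clearance. Healthy rats can remove small fibrin clots within a day, so your controls may have trapped just as many.

I'd consider these explanations, in this order:

- The diabetic rats clear clots more slowly. This fits the raised PAI-1 and impaired fibrinolysis common in diabetes, and a time course would show it.
- Some spots aren't clots. Those beside Iba1-positive cells could be dye-bearing debris or autofluorescent pigment, which diabetes can increase. Pigment usually glows across several channels and also appears in uninjected diabetic brain.
- More fragments really do lodge. Altered vessels or flow could cause this, but you would have to show higher counts immediately after injection.

Start with the sections you have. Image an unused channel, stain for fibrin(ogen) and a vessel marker, and take confocal stacks. Score spots blind as intraluminal, inside Iba1-positive cells or elsewhere, using each rat as one data point. Proximity to those cells doesn't by itself show uptake or extravasation.

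The deciding experiment is a harvest 5 to 10 minutes after injection, with five or six rats per group and two or three uninjected diabetic controls. Repeat the 48 h point, and add one or two between 1 and 6 h if you can, when the controls are more likely to have clots left to count. Use one clot batch, alternate the groups during surgery, and co-inject similarly sized microspheres in another color as a delivery reference that won't dissolve. Exclude rats with few or no beads as failed injections. Equal early counts that later diverge mean slower clearance, while higher early counts support greater trapping. Both could be true. Save citrated plasma for PAI-1 activity while you're there.

If more animals aren't possible, and the spots pass the autofluorescence check, I'd offer your supervisor this: "Diabetic rats had more clot-associated fluorescent deposits at 48 h, consistent with impaired clearance, increased initial trapping or both."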